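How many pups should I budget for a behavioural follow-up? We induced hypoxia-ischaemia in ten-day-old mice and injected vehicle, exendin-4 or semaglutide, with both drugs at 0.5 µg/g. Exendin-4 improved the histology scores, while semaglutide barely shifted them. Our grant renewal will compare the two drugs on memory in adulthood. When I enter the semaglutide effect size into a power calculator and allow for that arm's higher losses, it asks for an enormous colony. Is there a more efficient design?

Don't budget from that effect size yet. At this dose, semaglutide can cause prolonged, sometimes fatal hypoglycaemia in injured pups that would tolerate exendin-4. That probably masks protection, and extra animals cannot remove the bias. Measure blood glucose in injured pups from every arm before dosing and at 30 minutes, 2 hours and 24 hours. If it falls, pilot a single 0.25 µg/g semaglutide dose with 2 mg/g oral glucose against vehicle plus glucose. Evidence for this regimen is limited, so confirm normal glucose and no excess deaths, then base your calculation on it.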